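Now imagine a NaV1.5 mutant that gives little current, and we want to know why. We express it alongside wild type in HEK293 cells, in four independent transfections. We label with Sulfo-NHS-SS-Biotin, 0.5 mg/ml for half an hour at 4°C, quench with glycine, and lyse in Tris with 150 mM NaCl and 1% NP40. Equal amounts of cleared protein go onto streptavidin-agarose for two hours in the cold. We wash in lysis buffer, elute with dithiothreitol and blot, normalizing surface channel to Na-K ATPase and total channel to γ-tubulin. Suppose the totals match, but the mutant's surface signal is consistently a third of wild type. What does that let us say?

I start with what each signal measures. The charged biotin reagent labels exposed amines on intact cells, the cold largely stops membrane traffic, and glycine quenches leftover reagent before lysis. The lysis buffer has no reducing agent, so the disulfide linker survives until dithiothreitol releases the captured protein. The eluate should therefore report surface channel, while the cleared lysate reports all the NP40-soluble channel.

Could unlabelled intracellular channel stick to the beads and be counted as surface protein? NaV1.5 is large and hydrophobic, and transfected cells hold plenty of it internally, so some carryover is possible, though detergent washes should keep it small. With matching totals, I would expect similar background in both samples, which would pull the ratio toward one. If background were, say, a tenth of the wild-type signal, the true ratio would be roughly a quarter. To create the deficit, wild type would have to stick far more than the mutant in all four transfections, and I see no reason for that. A no-biotin sample would refine the number but is unlikely to change the reading.

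I also wonder whether the mutant could simply label less well. However, the channel has multiple extracellular lysines and capture needs only one accessible biotin, so even losing a labelling site is unlikely to cut recovery by two thirds.

I would conclude that the mutant is present in normal overall amounts but has only about a third of the wild-type abundance at the surface of these cells. That supports a trafficking defect and is a likely major contributor to the small current. This steady-state measurement does not separate poor delivery from faster removal. If the current is also about a third of wild type, reduced surface abundance could account for it all; if it is much smaller, the channels that do arrive probably also function poorly.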